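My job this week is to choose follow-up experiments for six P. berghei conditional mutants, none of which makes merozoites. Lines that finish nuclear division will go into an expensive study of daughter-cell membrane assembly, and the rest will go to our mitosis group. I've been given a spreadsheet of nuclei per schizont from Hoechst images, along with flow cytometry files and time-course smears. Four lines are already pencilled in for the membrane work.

These numbers arise when dye binds DNA and someone counts the separate bright patches. In Plasmodium, patches separate while the envelope stays intact, and the final nuclear division only comes with segmentation. Any of those four lines could therefore have undivided nuclei, and I could be sending it to the wrong project.

Before allocating anything, I'll retitle the column "Hoechst foci" and count Giemsa nuclear bodies at the matching time, starting with 100 schizonts per sample. Both counts go into bins of 2–5, 6–10 and above 10, each compared with its own control. I'll check that the stains agree in segmented controls and that later smears show no catching up.

A line stays on the membrane shortlist if its DNA content and both counts look normal. If it has normal DNA and plentiful foci but few Giemsa nuclei, I'll provisionally assign it to the mitosis group. Where both counts drop, the flow files should help distinguish unfinished replication from poor segregation.

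Neither count is ground truth, and this scheme is little tested. I'll request envelope imaging before we spend the money.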